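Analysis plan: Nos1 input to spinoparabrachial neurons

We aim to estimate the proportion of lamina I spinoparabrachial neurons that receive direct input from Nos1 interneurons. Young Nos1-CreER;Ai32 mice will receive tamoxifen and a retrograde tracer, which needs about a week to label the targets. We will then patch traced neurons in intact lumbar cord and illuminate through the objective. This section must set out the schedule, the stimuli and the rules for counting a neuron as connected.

The obvious design would give tamoxifen and tracer together, record a week later, and count every silent target as unconnected. We will not use it, because at that interval modest light evokes only subthreshold depolarizations in these interneurons. Real connections would enter the dataset as negatives.

Schedule. Our most important provision is a three-week induction interval, by which time photocurrents are much larger. Tamoxifen will be given at P14, tracer at about P28, and recordings made at about P35.

Presynaptic validation. Before mapping, we will patch labelled interneurons in intact cord with the same objective and intensity. Each will receive ten 5 ms pulses at each of 0.1, 2 and 10 Hz, and spike success will be the fraction of pulses evoking an action potential. We will then measure photocurrent at −70 mV using a 500 ms step. Values from constitutive lines will not be substituted, since their currents may be larger and their reliability itself varies.

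Decision rules. If currents are tiny and spikes absent, we will retest at a longer interval or higher intensity. If currents are large but firing is poor, we will not count on further delay to solve it, and will treat silent targets as uninterpretable. If failures occur only at higher frequencies, those frequencies will be omitted.

Mapping. Each projection neuron will first receive ten 5 ms pulses at 0.1 Hz. Responses with short, invariant latency will be candidates for direct input, and will be confirmed by their presence in tetrodotoxin plus 4-aminopyridine.

Reporting. A clear opsin-dependent synaptic response will count as evidence of functional input at any induction interval. The connected proportion and response amplitudes, however, will be calculated only from recordings made under conditions shown to fire the interneurons reliably.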